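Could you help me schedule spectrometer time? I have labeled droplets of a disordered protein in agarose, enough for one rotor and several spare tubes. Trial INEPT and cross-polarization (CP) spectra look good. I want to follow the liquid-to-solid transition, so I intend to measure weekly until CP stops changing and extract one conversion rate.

Book about ten weeks and plan for two curves, because a single rate may not describe both signals. CP can appear within hours and eventually level off. INEPT may slip slightly, then become stronger and sharper, even after CP settles. The probable reason is quicker tumbling of whatever protein stays liquid.

Acquire both spectra straight after packing and repeatedly for two days, without assuming the first point is free of solid. Fit those early slopes independently. Then go weekly, carry on past the CP plateau, and never force INEPT to decay. Allow around 10% scatter between sessions.

At each visit, record integrals, linewidths, and the proton and carbon transverse relaxation times. The mobile population is roughly proportional to INEPT area divided by exp(−tH/T2H − tC/T2C), where tH and tC are your total transfer delays.

Laboratories disagree on this behavior, so see whether your sample shows a rise and whether the correction removes it. Use the spare tubes to confirm that droplets persist and that supernatant gels show neither fragments nor a strengthening intact band.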